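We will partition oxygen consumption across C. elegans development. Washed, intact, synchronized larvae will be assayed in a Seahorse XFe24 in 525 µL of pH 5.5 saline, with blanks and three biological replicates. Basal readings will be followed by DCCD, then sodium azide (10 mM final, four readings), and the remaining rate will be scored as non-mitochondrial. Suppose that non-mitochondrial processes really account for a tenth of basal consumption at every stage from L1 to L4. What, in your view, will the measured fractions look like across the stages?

I picture a larva washed free of food, settling in the well and then meeting DCCD. That enters slowly and may inhibit ATP synthase unevenly across stages, but azide acts on cytochrome oxidase regardless, so incomplete DCCD action shouldn't affect the final floor.

My main concern is whether enough azide crosses the cuticle. If just a tenth of mitochondrial respiration survived, the apparent fraction would rise from 10% to 19%, perhaps more in larger larvae. But azide enters as neutral hydrazoic acid, with a pKa near 4.7. At pH 5.5, roughly 14% is in that form, giving over 1 mM of a small, readily permeant molecule. The injection may raise the pH of unbuffered saline, but even at neutral pH this dose immobilises worms within minutes. Four readings, spanning roughly half an hour, should allow a plateau, although the first may catch respiration still falling.

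By then, the larva has been unfed and poisoned for a while, so is its non-mitochondrial consumption unchanged? Azide inhibits some other oxygen-handling enzymes, and fasting could shift their activity. Still, it would take a halving to move 10% to 5%, and over an assay this short I'd expect a smaller change with no strong stage dependence.

I expect a roughly flat profile, near a tenth of basal from L1 to L4, using the last, settled azide readings. Absolute rates per worm will rise with size, and L1 fractions will probably scatter most because their residual signal lies closest to the blanks.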